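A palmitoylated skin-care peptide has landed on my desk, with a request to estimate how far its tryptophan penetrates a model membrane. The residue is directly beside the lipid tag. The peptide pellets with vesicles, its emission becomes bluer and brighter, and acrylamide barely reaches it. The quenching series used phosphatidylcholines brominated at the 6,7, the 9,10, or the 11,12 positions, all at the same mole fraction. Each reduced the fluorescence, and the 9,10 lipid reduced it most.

Can I trust these quenchers to report their own depths? I would doubt it if an anchored peptide responded to 16-doxyl-stearic acid and ignored 5-doxyl, since that mobile, somewhat polar label can probably rise to meet a surface tryptophan. But this series used bromines on phospholipid chains. They are nonpolar, and their average positions inside the bilayer are well established. All three quench, and the other measurements already support insertion, so I'll do the standard analysis.

After subtracting blanks, I'll calculate ln(F₀/F) for each lipid, where F₀ is the intensity in unbrominated vesicles and F is the intensity in brominated ones. I'll plot those values against the bromine distances from the bilayer center, roughly 1.1, 0.8, and 0.65 nm in the order listed. The maximum of that profile estimates the most probable tryptophan position.

With the middle probe strongest, I expect to report a residue among the acyl chains, around 0.8 nm from the center. Three points define the profile only coarsely, so I'll call the figure approximate.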